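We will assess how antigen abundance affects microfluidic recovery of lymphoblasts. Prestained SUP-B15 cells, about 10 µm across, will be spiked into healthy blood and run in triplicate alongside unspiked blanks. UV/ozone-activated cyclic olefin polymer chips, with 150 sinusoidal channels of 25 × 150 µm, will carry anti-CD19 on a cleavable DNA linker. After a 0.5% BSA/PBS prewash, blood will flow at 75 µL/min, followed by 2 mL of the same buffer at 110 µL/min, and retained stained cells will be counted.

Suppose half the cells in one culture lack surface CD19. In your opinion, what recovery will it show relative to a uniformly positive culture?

Sinusoidal capture chips were developed largely for epithelial tumour cells, which are relatively large and often rich in antigen. Your smaller lymphoblasts may contact the walls less often and bind less firmly, lowering absolute recovery. However, that penalty applies equally to the positive cells in both cultures, so it cancels in the ratio, provided their CD19 levels are similar.

What wouldn't cancel is CD19-negative cells sticking or lodging, since they are also stained and unspiked blanks can't reveal them. But a deformable 10 µm cell has ample clearance in a 25 µm channel, the activated polymer is hydrophilic and BSA-blocked, and your rinse is faster than loading, at roughly 3 mm/s. Negative cells would need to be retained a fifth as efficiently as positive ones just to raise the ratio from 0.5 to 0.6. My rough expectation is a few percent at most, which an isotype-control chip would confirm.

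I'd expect about half the recovery of the uniformly positive culture, calculated against all stained cells spiked. If the uniform culture gave 60%, for example, the mixed one should give about 30%, and nearly all the retained stained cells should be CD19-positive.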